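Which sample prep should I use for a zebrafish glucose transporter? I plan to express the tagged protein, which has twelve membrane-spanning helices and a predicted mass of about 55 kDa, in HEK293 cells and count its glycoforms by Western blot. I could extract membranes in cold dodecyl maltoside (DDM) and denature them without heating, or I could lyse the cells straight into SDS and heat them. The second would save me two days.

Take the DDM route, and run some of the quick lysate beside it. With the human multipass protein HGSNAT overexpressed in HeLa cells, direct SDS extraction and heating gives mainly a discrete band about 25% above the monomer. It looks like a glycoform but is probably an aggregate, while the real glycosylated monomer runs below prediction. For your transporter this is a risk to check, and any offset could differ.

Freeze-thaw the cells six times in PBS with protease inhibitors, then pellet membranes at 100,000 g for 30 minutes at 4°C. Homogenize in Tris-buffered saline with 1% DDM and inhibitors, rotate overnight at 4°C, and spin again. Denature both fractions overnight at room temperature in reducing buffer with 2% SDS.

Load equal cell equivalents beside cells extracted in 2% SDS and heated at 65°C in reducing buffer. The pellet lane shows whether DDM left an upper species behind. If an upper band gains at the expense of lower ones in the quick lysate, suspect aggregation and leave it out of your glycoform count.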